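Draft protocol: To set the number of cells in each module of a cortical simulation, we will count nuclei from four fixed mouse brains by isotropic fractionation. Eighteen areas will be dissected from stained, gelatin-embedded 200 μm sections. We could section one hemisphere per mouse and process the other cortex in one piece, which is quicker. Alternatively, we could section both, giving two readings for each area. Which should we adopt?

Comments: Both readings in the second option come through the same long series of manipulations. Repeating a procedure shows its scatter but conceals any loss common to both runs, and dividing material finely offers many opportunities for slight losses to mount up.

Your left and right sides could therefore agree closely while every module of the simulation is built too small. Sectioned, microdissected cortex can yield 25-30% fewer nuclei than intact cortex, without washes or any visible waste. The likely reason is that traces go astray as the fragments are cut and carried to the homogenizer. Take the first option, because its uncut side lets you measure recovery.

1. Dissect one cortex whole and count its nuclei.
2. Section the opposite side and pool the pieces by area, matching the outer boundaries and handling of white matter.
3. Homogenize each pool in 500 μl containing DAPI, and sample directly.
4. Divide the whole-cortex count by the sum of the areas for each mouse. A factor around 1.4 would be unsurprising.
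5. Multiply each area by its own mouse's factor, then average. Give the modellers these values with the raw counts and factors, stating that the correction assumes symmetry and equal proportional loss.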